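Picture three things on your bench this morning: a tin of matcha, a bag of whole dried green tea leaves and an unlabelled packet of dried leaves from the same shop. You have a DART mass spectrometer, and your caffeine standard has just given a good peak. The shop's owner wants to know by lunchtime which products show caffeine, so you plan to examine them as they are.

You would all hesitate to put loose matcha in a gas jet. But many of you would happily hold up a leaf in forceps, because it looks like one solid piece. That leaf is brittle. Heat it and it can scorch and flake into the inlet, where the crumbs go on supplying caffeine while you measure your unknown.

So we contain both. Put on gloves and fold a 7 cm filter paper in half, then in half again. Drop 10 mg of leaf or 20 mg of matcha into the point. Clamp the cone shut, with that point on the gas axis and the holder clear of the stream. Molecules get through the pores, and crumbs stay behind.

Leave 3 cm between source and inlet, choose positive mode, and give it 30 seconds of helium at 3 L/min. Try 350 °C and a 50 V grid for leaves, or 200 °C and 350 V for matcha. Run an empty cone before and after. Expect faint peaks to suffer, sometimes falling to about a third of their bare signal-to-noise, so a negative cannot exclude traces.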